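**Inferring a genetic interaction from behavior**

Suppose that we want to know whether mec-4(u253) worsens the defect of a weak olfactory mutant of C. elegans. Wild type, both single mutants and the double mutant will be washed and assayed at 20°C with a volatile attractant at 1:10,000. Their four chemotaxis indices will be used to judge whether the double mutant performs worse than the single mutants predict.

This inference depends on the indices being comparable. Washed mec-4(u253) animals clump for some 15 minutes, so the customary immediate odorant reaches them before they disperse. The double mutant should be watched for the same behavior. A holdup may only delay arrival, but if the gradient fades meanwhile, it could lower an index and distort the apparent interaction.

A workable default, although not one shown to be superior, gives all four genotypes the same pause. Leave them for 15 minutes on unseeded plates, with excess liquid removed and no odorant or azide present. Confirm dispersal, trying a longer pause for all four if necessary. Place 1 µL of diluted attractant opposite 1 µL of ethanol, and add 1 µL of 1 M azide to each spot after 5 minutes. Following a uniform interval of more than 2 hours, count one field per spot and calculate (odor − control) / (odor + control).

Estimate the interaction from indices collected on this shared schedule, and report the fraction trapped with each.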